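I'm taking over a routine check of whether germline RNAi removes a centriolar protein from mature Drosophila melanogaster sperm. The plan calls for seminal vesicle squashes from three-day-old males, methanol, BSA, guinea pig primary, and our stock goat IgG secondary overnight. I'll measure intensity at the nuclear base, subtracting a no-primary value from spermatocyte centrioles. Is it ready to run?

The subtraction borrows its zero from a different kind of cell. That only works if both kinds take up the detection reagent equally. Any binding unique to the measured cell survives the arithmetic and gets counted as target, setting a floor that no depletion can get beneath.

These two stages do differ. Most tested goat and donkey IgG conjugates label the centriolar region of mature sperm without primary, whereas spermatocyte centrioles can be blank. I'd subtract almost nothing, underestimate the knockdown, and perhaps throw out a good RNAi line.

So it isn't ready. Another dye or another ordinary secondary is a poor bet, and with the cause unknown I can't count on serum blocking or a shorter incubation. I need to replace the goat IgG with a VHH nanobody or chicken IgY against guinea pig. Only a few such conjugates are known to be clean, so mine gets tested alone on mature sperm, overnight at 4 °C and at the real exposure. I'll settle on a dilution that leaves the nuclear base blank. The primary is mammalian IgG as well, so each genotype also gets a mature-sperm slide with matched nonimmune guinea pig IgG before I call any remaining signal residual protein.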